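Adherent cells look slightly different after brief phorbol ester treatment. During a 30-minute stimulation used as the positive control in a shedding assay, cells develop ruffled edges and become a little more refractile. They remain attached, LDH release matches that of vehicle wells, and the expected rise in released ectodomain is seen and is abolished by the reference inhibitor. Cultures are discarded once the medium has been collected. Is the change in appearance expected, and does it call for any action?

Yes, the change is expected, and it needs no action. Phorbol esters activate protein kinase C, which reorganises the actin cytoskeleton and cell adhesions within minutes. Ruffled edges are a classic result, and slight retraction or rounding makes cells look more refractile under phase contrast.

Your controls already cover the things that would matter. The cells remain attached and LDH matches vehicle, so there is no sign that damage is contributing to the signal. The rise in ectodomain is abolished by the reference inhibitor, as it should be for proteolytic shedding. Longer-term effects of phorbol ester are irrelevant because you discard the cultures after collection.

You may see the same ruffling in the inhibitor wells. That is also normal, because a sheddase inhibitor blocks cleavage while leaving protein kinase C signalling to the cytoskeleton intact.

Keep the same dose and 30-minute stimulation, and use the data as they stand. A line in the protocol describing the appearance will reassure the next person who runs it.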